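If you use a prime editor to write a stop codon into a gene, you naturally assume that lost protein means edited DNA. However, just directing the editor's nicking enzyme to that gene can lower the protein, for reasons unknown. A control with a non-targeting guide never puts the enzyme there, so you overestimate editing.

Fly researchers can be caught too. Overexpress a protein in clock cells, and activity shifts between day and night relative to the parental lines. Unrelated proteins can do the same, possibly through the burden of making them. In each case, the control takes away much more than the property being tested.

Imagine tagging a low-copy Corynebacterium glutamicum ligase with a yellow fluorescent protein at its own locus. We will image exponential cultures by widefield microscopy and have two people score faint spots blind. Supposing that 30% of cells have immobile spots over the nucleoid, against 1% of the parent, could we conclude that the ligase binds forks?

Ask what else the parent is missing. It has no fluorophore, just as the parental flies have no driven protein. So any spots the tag makes will be awarded to the ligase, and we could announce binding where there is none. In E. coli, a lone fluorophore expressed at low levels can give about that frequency of fork-like foci. Laboratories disagree, and for this organism it's only a suspicion.

To settle it, remove the ligase's coding sequence from a copy of the construct, keeping its expression signals. The fusion must reproducibly beat that strain, and its own non-replicating cells. Calibrate with replisome subunits of known copy number. If there's no excess, say that binding wasn't detected at that limit.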